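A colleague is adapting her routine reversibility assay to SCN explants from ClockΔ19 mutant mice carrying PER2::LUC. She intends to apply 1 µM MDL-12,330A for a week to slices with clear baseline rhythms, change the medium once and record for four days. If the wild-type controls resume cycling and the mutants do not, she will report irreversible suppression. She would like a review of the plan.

The detail that stands out is the use of wild-type recovery to set the deadline for a clock mutant. In mouse Bmal1−/− SCN, rhythms usually restart only after a second washout from chronic MDL-12,330A, although wild-type rhythms return immediately after the first. That knowledge rests on qualitative observation. Whether ClockΔ19 tissue behaves similarly is unsettled, so she should leave room for late recovery without counting on it.

If mutants are still arrhythmic on day four, she should lift half of them into new dishes of fresh, drug-free medium and leave the rest undisturbed. Both groups should then be recorded for equally long, with a week as a reasonable first choice. She should fit the baselines and look for repeated peaks without insisting on a 24-hour period.

Earlier or more frequent recovery in the transferred half justifies keeping the second wash. Equal recovery means that waiting suffices, and none calls for examining viability and drug carryover. She should add that week and the split comparison now, and drop day four as her deadline for declaring suppression irreversible.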